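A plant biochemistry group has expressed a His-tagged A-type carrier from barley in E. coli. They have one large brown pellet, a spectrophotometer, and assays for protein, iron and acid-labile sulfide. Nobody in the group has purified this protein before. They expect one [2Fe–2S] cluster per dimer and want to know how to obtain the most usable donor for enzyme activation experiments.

Purify half the pellet in air and half anaerobically in the same buffers, and compare spectra before calculating yields. This order follows from how the measurements arise.

1. Only dissolved protein is usable, and oxygen exclusion does not ensure solubility. Tagged mouse ISCA1 can precipitate anaerobically while surviving loaded in air, whereas ISCA2 tolerates anaerobic purification well. That evidence is qualitative and other labs' findings vary, so the barley protein needs its own test.

2. A full dimer holds two irons and two sulfides. The scarcer component limits loading, so occupancy = min(iron per monomer, sulfide per monomer).

3. Two monomers share each cluster, so cluster yield = moles of soluble monomer × occupancy / 2.

4. This formula counts atoms and cannot detect oxygen changing the cluster's type or cysteine ligands. The larger yield therefore decides only when the UV-visible spectra match. Otherwise, default to anaerobic purification.

5. If only air gives soluble protein, there is no reference spectrum. Establish the form present in E. coli from whole-cell Mössbauer spectra of induced and uninduced ⁵⁷Fe-labeled cultures.

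These steps settle purification alone. Perform the activation experiments without oxygen either way.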